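A honey researcher would naturally assume that any antibacterial activity removed by catalase, which destroys peroxide, was due to peroxide. Yet catalase also weakens another ingredient, methylglyoxal, by an uncertain route, so peroxide can receive too much credit.

Cell biologists gauge cellular recycling by blocking its final step and counting the fluorescent spots that accumulate. Long treatments can alter counts even in cells incapable of that recycling, possibly by disturbing other processes. In both fields, one intervention moves two things.

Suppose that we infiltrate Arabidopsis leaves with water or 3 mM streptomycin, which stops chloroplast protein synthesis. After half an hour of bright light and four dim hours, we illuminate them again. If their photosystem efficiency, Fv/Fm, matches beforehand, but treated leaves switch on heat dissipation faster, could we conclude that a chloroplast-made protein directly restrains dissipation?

That inference likewise gives the intended target credit for the whole difference. Streptomycin corresponds to catalase, and the overlooked ingredient is zeaxanthin, a pigment that primes dissipation. Leftover zeaxanthin could produce the head start, leaving us hunting an imaginary brake.

Streptomycin slows zeaxanthin's removal even when Fv/Fm matches, although the enzyme responsible is encoded in the nucleus. The effect appears indirect, and may follow blocked photosystem repair. Before concluding anything, freeze companion leaves from both groups just ahead of the second illumination and measure their xanthophylls by chromatography, with enough replicates to resolve ten percentage points of de-epoxidation. If treated leaves hold more zeaxanthin, report pigment carryover as a competing explanation.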